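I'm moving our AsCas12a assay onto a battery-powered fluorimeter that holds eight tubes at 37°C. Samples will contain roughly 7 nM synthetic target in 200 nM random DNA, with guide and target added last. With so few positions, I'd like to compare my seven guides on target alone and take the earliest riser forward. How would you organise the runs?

Spend your tubes on reactions containing the random DNA. Whatever instrument reads them, that DNA slows some AsCas12a guides severalfold more than others, so the earliest riser on target alone can fall behind. Purine-rich seeds, meaning the first eight spacer bases, are generally slowed least. Shortlist four guides with purine-rich, low-GC seeds. Give each a sample tube and a no-target tube, both with 200 nM background, and do the run three times. Subtract the controls and take forward the guide that reaches half its maximum signal soonest.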